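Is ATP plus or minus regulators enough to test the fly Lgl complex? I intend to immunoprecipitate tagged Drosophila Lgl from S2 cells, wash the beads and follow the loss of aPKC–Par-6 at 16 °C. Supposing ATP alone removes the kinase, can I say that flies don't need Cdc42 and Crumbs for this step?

You could wrongly dismiss both regulators. The washed, tagged human complex also falls apart with ATP alone at 16 °C, yet after ADP preloading, efficient release needs active Cdc42 and Crumbs3 peptide too. Whether fly proteins behave this way is an open question.

Compare mock-loaded beads, beads preloaded with 10 μM ADP and 10 mM MgCl₂, and beads given ADP alongside ATP, matching final nucleotides in the last two. Use 100 μM ATP, with and without regulators, sampling at 2.5 and 15 minutes. Adopt preloading if it alone suppresses release and the regulators restore it.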